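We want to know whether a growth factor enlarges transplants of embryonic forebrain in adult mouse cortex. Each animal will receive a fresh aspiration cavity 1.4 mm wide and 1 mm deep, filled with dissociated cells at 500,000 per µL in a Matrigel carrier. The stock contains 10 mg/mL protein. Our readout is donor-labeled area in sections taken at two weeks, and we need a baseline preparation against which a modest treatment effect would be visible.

Measured area reflects both how well the suspension occupies the cavity and how much it subsequently grows. Erratic filling therefore adds noise to the treatment effect. Because the required group size scales with variance, doubling the standard deviation demands about four times as many mice.

Filling depends in turn on the carrier. Final protein equals stock concentration times Matrigel fraction, so the conventional 3-4 mg/mL would require at least 30-40% here. That rule describes a gel supporting itself. In a cavity, walls and tightly packed cells may share the load, although this explanation is untested. In practice, fractions of a quarter to a third tend toward inconsistent grafts with gaps, while a fifth sets and fills more uniformly. A sixth tends toward smaller, possibly better-vascularized grafts.

The starting point is thus 1:4, giving 10 × 1/5 = 2 mg/mL. Resuspend the cells in that cold mix. Once bleeding stops, deliver π × 0.7² × 1 = 1.54 µL, plus about 0.5 µL for absorption, and wait 10-30 minutes before sealing.

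This optimum has not held everywhere. Bracket it with 1:3 and 1:5, assess two-week area, spread and gaps, and then fix one ratio for both arms.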